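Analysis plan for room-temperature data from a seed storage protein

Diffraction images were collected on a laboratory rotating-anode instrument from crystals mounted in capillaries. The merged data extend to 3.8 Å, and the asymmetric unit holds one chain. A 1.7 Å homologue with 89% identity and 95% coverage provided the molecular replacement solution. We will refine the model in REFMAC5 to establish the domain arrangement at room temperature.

Data worse than 3 Å usually give a higher R free in REFMAC5, by around half a percentage point, when riding hydrogens are included, even though the parameter count is unchanged. We will therefore use MAKE HYDROGEN NO. Because support for this is limited to an older release, one duplicate refinement will include hydrogens as a check.

X-ray weighting will remain automatic, as resolution is a poor guide to the best weight. A 40-cycle run under ProSMART homologue restraints will precede a separate 20-cycle run under jelly-body restraints (sigma 0.01). Neither run will combine the two.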